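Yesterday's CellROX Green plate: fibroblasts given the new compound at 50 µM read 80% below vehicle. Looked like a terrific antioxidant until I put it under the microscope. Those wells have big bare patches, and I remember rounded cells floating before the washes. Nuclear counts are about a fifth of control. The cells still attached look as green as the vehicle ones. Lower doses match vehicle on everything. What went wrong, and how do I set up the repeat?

The 80% drop is almost certainly cell loss. A plate reader sums signal across the well, so a fifth of the cells at normal brightness gives a fifth of the reading. Floaters before the washes suggest that 50 µM is toxic or disrupts attachment, and nothing here shows antioxidant activity yet.

For the repeat, run twofold dilutions from 50 µM down to about 1.5 µM in triplicate, with matched solvent throughout, ideally 0.1% DMSO or less. Resting fibroblasts leave little signal to suppress, so test each dose with and without an oxidant, starting with 100 µM menadione for an hour. Include pretreatment with 1 to 5 mM N-acetylcysteine as a protection control, plus wells without dye for background.

Add CellROX Green at 5 µM with Hoechst for the last 30 minutes, photograph the wells before washing, and wash gently. Then image and compare background-subtracted intensity per cell, with nuclear counts plotted alongside. If you must use the reader, divide the blanked signal by cell count. Only interpret doses that retain roughly 80 to 90% of control cells or more.

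To tell death from detachment, add propidium iodide to spare unwashed wells. If the floaters are alive, try collagen coating or a shorter exposure. If they are dead, stay below that dose.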